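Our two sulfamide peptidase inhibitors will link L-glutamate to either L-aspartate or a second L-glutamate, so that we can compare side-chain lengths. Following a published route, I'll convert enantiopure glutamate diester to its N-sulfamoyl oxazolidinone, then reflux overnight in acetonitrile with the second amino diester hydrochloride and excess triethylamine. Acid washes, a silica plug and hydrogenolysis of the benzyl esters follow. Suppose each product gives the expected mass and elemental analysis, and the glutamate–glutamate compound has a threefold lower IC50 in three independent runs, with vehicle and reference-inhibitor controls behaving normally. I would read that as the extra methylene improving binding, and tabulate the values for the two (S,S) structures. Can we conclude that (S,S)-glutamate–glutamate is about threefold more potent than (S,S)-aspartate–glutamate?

Three independent runs with well-behaved controls should establish a threefold difference between your two samples, provided the scatter is modest. Assigning it to the two drawn structures also requires knowing what is in each vial.

Incomplete debenzylation, cyclization with loss of alcohol or water, and residual oxazolidinone would change the mass or composition. Your analyses argue against large amounts of these, and against enough salt or water to cause a threefold weighing error. Neither analysis, however, distinguishes stereoisomers, so the (S,S) assignment rests entirely on both centres surviving the route.

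Oxazolidinone displacement is a straightforward way to make sulfamides when the amines have no base-sensitive stereocentre. Here, each stereocentre has a hydrogen next to an ester, and you are heating overnight at about 82 °C with excess triethylamine. The displacement can also proceed by elimination to a neutral N-sulfonylamine, RN=SO₂, whose strongly electron-withdrawing group would make the glutamate α-hydrogen more acidic still. Deprotonation of the sulfamide NH may give some protection elsewhere, but it cannot do so in that intermediate. Epimerization is therefore a credible risk, although its extent is unknown. Enantiopure starting material does not exclude it, and acid washes and a silica plug cannot be relied on to remove diastereomers.

Would it cancel between the compounds? They share the activated glutamate, but different amines may trap it at different rates, and aspartate derivatives are generally more prone to epimerization. The products also differ in symmetry. In glutamate–glutamate, inverting either centre gives the same meso compound, which still has an L-glutamate to offer the enzyme. In aspartate–glutamate, inverting the glutamate leaves none. Even equal scrambling could thus affect their potencies unequally. An inactive half of a sample alone doubles its apparent IC50, which is much of your effect, and an epimer could also be active in its own right. Repeated assays would reproduce either bias faithfully.

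You cannot yet assign the threefold difference to the (S,S) compounds or to the extra methylene. Before tabulating it that way, establish the stereoisomer composition of both final products by chiral HPLC, using deliberately mixed stereoisomers to demonstrate resolution. If both are essentially pure (S,S), your comparison stands. Otherwise, isolate the (S,S) isomers and measure their IC50 values again.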